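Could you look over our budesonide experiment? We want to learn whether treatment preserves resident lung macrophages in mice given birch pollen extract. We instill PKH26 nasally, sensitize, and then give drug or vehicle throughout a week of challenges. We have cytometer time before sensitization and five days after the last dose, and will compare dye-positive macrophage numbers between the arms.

Book two more sessions, a day into the challenges and near their end. Include three or four labeled, pollen-exposed mice per arm, with labeled saline and dye-free exposed controls. Challenge can briefly put dye into dendritic cells while sparing monocytes and granulocytes, which your current dates could miss. Resolve dendritic cells using CD64 and MerTK, count the positives, and confirm any drug effect with them strictly excluded. This expectation comes from dust mite exposure, so test both arms. Interstitial macrophages may also label after correct instillation, so quantify that before sensitization.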